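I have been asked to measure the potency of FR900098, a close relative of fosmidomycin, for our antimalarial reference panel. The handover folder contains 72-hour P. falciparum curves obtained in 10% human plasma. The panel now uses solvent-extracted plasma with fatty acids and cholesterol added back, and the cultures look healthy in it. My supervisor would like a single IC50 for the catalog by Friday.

A fosmidomycin IC50 partly reflects what parasites can salvage: just 10% plasma provides enough lipid, probably geranylgeraniol, to put it around threefold above the delipidated value. FR900098 inhibits the same enzyme, but I must measure its shift before assuming one. Healthy untreated cultures cannot tell me, since they make their own isoprenoids. I'll run both drugs in donor-matched whole and extracted plasma, extend the dilutions downward, and divide each whole-plasma IC50 by its extracted counterpart. The catalog gets both values. I won't label extracted plasma salvage-free, and lipid-rich albumin wouldn't qualify either.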